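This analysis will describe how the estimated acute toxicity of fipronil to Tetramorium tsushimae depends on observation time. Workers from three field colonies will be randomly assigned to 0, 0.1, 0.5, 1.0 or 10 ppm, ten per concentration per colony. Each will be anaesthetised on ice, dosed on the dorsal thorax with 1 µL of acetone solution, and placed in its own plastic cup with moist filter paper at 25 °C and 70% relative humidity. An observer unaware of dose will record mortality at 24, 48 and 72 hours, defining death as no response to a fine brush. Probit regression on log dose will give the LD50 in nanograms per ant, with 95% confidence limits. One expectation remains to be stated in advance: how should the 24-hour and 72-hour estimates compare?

Your drops deliver a nominal 0.1, 0.5, 1 or 10 ng per ant. A microlitre is large for such a small worker, so some may run off or later rub onto the paper. That would raise the nominal LD50 at both times without reversing their order.

Chilling and acetone could kill some ants, but brief chilling is usually well tolerated and acetone evaporates quickly. Your zero-dose group captures both, along with deaths from isolation. Losses would need to reach roughly 10–20% to seriously complicate the fit, and modest mortality can be handled with a natural-response term.

The retained fipronil must then cross the cuticle and reach its chloride channel targets. Oxidation produces the sulfone, which remains toxic, so metabolism offers little escape. Poisoned ants can keep twitching for many hours, and your brush test will count many as alive at 24 hours that are dead by 72.

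You should therefore expect a higher LD50 at 24 hours than at 72 hours, plausibly by severalfold, though that size is a rough guess. The 24-hour estimate may have wide limits if it falls between 1 and 10 ng. If the top dose kills fewer than half, report it as greater than 10 ng per ant.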